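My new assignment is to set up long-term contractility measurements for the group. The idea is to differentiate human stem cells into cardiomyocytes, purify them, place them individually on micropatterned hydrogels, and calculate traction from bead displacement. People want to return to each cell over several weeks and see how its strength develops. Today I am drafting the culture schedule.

The usual schedule treats lactate purification as a brief starvation and then restores glucose, but that favours the first measurement at the expense of later ones. The cells look larger and stronger on day 20, then tend to fade and die earlier, particularly on stiff gels. A short pilot would point me the wrong way.

My default will be to leave them in lactate. From about day 12, they get glucose-free RPMI 1640 plus glutamine, insulin-containing B27 and 4 mM sodium DL-lactate. Around day 17 I'll replate in that same mixture, including 5 µM Y-27632 and 5% KnockOut Serum Replacement for the first 24 hours only. Feeding continues on alternate days, with recordings at 1 Hz on days 20, 30 and 40.

Even on soft gels I should mark three times as many cells as I finally need. I'll show retention beside force relative to each cell's own baseline.

The evidence is limited and other groups have had mixed outcomes, so my pilot must compare the two media through day 40 on every gel we use.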